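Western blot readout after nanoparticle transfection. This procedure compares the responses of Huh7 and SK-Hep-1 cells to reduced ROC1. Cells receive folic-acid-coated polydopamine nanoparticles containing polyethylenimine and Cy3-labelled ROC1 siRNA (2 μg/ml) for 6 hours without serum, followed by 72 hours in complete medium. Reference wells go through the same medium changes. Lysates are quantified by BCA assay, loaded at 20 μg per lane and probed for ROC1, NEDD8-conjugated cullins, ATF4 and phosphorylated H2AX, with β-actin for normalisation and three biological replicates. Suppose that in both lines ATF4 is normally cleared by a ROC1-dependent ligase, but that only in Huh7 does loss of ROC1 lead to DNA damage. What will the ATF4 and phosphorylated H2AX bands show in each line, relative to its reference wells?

Let's first check whether the knockdown lasts until harvest. At roughly 14 kDa per duplex, 2 μg/ml is about 140 nM siRNA, which is ample, and six hours is a normal uptake period. Over the next 72 hours we expect two or three divisions, diluting the siRNA four- to eightfold, but silencing generally survives that. Existing ROC1 has three days to decay and be diluted, while ATF4 normally turns over in under an hour. ATF4 should therefore build up promptly once the ligase becomes limiting, and Huh7 has time to accumulate damage over a cell cycle or two. The ROC1 band will show whether uptake was adequate in both lines.

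Next, our reference wells share the serum withdrawal but receive no particles. Could polyethylenimine itself raise ATF4 or phosphorylated H2AX? It can at toxic doses, but a typical formulation would supply a few μg/ml, largely complexed, followed by three days of recovery. Acute stress should mostly have faded, whereas the knockdown persists. It would take continuing toxicity to give a strong H2AX signal in SK-Hep-1, which seems unlikely here, although control-siRNA particles would establish that directly.

We might also wonder about polydopamine reducing copper in the BCA assay. At most we would expect a few micrograms to remain with cells containing a couple of hundred micrograms of protein, and much of it will pellet when we clear the lysate. Any modest underloading is corrected by β-actin and would not reverse a clear induction.

So, relative to each line's reference wells, we expect a stronger ATF4 band in both Huh7 and SK-Hep-1, though not necessarily by the same factor. Phosphorylated H2AX should be stronger in Huh7 and stay near its reference level in SK-Hep-1. The ATF4 rise in SK-Hep-1, alongside reduced ROC1, would support a real difference in the damage response rather than failed delivery.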